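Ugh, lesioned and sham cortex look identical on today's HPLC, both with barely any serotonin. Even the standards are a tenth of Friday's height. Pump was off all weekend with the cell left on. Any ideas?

Your working electrode has most likely lost sensitivity after sitting at potential without flow. Since the standards fell too, today's run says nothing about the lesions. Stop injecting samples and put the remaining extracts at -80°C.

First, switch the cell off, purge with fresh, degassed mobile phase, and flush for 30 to 60 minutes to clear bubbles and salt. Check for leaks and normal pressure, then switch it on, confirm the potential and gain, and let the background settle.

Next, inject a freshly made standard. If that looks like Friday's, you had a bubble or degraded serotonin, and reinjecting the old standard will tell you which. If it is still small with normal retention, service the electrode. Polish glassy carbon, or follow the manufacturer's electrochemical cleaning procedure for a porous coulometric cell. Check the reference electrode too, since drying or drift changes the effective potential. Shifted retention or unstable pressure points to the pump instead.

If cleaning fails, confirm that the injector fills its loop, then try a spare cell. Once the response is stable, which may take overnight, recalibrate and run one sham before the rest. Don't scale up today's values, as they are too close to the noise.

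For future weekends, leave the pump at about 0.1 ml/min, or turn the cell off before stopping flow.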